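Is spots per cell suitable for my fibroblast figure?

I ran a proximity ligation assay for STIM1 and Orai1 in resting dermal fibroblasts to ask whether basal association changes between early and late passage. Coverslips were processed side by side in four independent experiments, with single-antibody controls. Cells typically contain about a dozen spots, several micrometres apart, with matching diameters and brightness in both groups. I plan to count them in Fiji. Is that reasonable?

Yes, go ahead and count them.

Counting can mislead when a stimulus gathers proteins into clusters, as emptying the calcium stores does to this pair. Spots may then become bigger while their number stays the same. Labs report mixed results on that, so if you ever add store depletion, check count, area and intensity in your controls before choosing a readout.

Your cells are at rest, however, and their well-separated spots are the same size in both groups. There is no enlargement for a count to overlook, and total area would simply follow spot number.

Draw the cell boundaries without looking at the assay channel, subtract background, and apply a single threshold per experiment based on your single-antibody controls. Use Analyze Particles with a minimum size that rejects noise, and record spots per cell, including any zeros. Average the cells for each passage group within each experiment, then compare early with late passage across the four experiments. Describe the result as a relative difference in proximity, since the assay does not detect every complex.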